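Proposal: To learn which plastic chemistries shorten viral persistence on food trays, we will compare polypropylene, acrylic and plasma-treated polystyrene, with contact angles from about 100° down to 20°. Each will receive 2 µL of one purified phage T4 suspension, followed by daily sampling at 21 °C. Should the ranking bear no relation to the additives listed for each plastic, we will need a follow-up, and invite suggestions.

Review: Before looking for unlisted ingredients, consider that a fixed volume will make spots of quite different sizes. Spot size sets how closely the particles are packed once dry, and tightly packed deposits can remain infectious longer whatever lies beneath them. For purified virus in saline on glass, expect ten times the area to cut survival roughly fivefold.

Your polypropylene will carry about five times the density of your treated polystrene. That could make it look like the worst tray material and bury a real effect of its additives. Applying the behaviour on glass to plastics is an extrapolation, so I would make testing it your follow-up.

Compare the plastics at equal infectious units per wetted area. Measure footprints from scaled photographs, then dilute the stock separately for each plastic to give, say, 10⁴ and 10³ units/mm², provided both are well above detection. Report total doses and drying times, since these will still differ. Follow every series to a common detection limit and plot log survival time against log density. If packing explains the first ranking, all three plastics should fall on one curve. Reserve the chemical analysis for any that stand apart at matched density.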